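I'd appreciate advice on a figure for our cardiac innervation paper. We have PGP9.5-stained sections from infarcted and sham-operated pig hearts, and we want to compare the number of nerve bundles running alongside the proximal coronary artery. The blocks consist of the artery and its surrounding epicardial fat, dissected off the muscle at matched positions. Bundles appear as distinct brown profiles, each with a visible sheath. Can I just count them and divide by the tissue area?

Go ahead and count the bundles per square millimeter. PGP9.5 misleads when ventricular muscle is homogenized or measured by overall staining intensity, because cardiomyocytes also make the protein and can swamp the nerve signal even without injury. Your blocks contain artery and fat, and you can recognize each nerve by its shape and sheath, so that source does not enter your count.

Score the slides blind within a fixed distance of the artery, divide by the area examined, and average the sections for each pig. Then compare the groups using one value per animal.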